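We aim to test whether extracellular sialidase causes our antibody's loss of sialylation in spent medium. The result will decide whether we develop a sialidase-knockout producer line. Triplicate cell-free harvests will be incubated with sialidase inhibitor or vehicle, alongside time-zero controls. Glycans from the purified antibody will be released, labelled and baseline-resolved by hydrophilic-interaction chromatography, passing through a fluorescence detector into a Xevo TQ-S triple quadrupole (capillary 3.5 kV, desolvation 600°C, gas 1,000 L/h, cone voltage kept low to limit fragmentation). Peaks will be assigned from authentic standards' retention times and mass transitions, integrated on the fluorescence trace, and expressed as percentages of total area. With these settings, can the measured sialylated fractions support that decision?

For these fractions to guide a knockout, peak areas must reflect glycan abundance, the peaks must be correctly named, and differences between arms must arise during incubation.

A hot electrospray source can strip sialic acid, even with some protection from a low cone voltage, and sialylated and neutral glycans ionise with different efficiencies. Both would matter if you were integrating ion signals. Your areas, however, come from the fluorescence detector, which the glycans pass before reaching the source. Nothing that happens at 600°C or 3.5 kV can alter a signal already recorded. Each glycan carries one label and the peaks are baseline-resolved, so percentage area should closely track molar proportion.

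The source could still mislead you through assignment, since a sialylated glycan that fragments can appear in the transition of its less sialylated counterpart. But that fragment keeps its parent's retention time, whereas the real counterpart elutes earlier. Your authentic standards distinguish the two.

Sialic acid could also be lost before detection, during purification, release or labelling. The time-zero, vehicle and inhibitor samples all undergo those steps, so a modest proportional loss would lower all three without creating an inhibitor-dependent difference. Likewise, spontaneous hydrolysis in the medium would affect both incubated arms, and removing the cells excludes newly secreted antibody as a cause of changing proportions.

The least established assumption is that the inhibitor works in your spent medium. Your design tests this for the outcome that would trigger a knockout, because protection relative to vehicle is itself evidence of inhibition. An ineffective inhibitor could not produce that result. It would give a similar decline in both arms, which your time-zero controls would reveal as unexplained loss, neither justifying a knockout nor excluding the enzyme. A decline with vehicle that the inhibitor prevents, clearly exceeding the scatter among triplicates, would implicate extracellular sialidase and support developing the line.

So yes, the measured fractions can support your decision. Run the experiment as planned, with the settings you describe.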